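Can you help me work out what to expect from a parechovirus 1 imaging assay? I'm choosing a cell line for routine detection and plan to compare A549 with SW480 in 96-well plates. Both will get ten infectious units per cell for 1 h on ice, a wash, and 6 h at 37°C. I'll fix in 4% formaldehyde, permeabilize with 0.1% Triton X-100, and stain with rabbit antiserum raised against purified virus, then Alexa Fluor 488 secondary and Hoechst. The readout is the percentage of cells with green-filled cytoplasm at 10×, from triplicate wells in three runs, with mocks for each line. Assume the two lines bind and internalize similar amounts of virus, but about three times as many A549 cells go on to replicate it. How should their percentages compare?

I'll follow a virion through the protocol. On ice it binds but barely enters, and the wash removes most of its unbound companions. On warming, it is taken into endosomes within tens of minutes. In a permissive cell its RNA is then translated and copied, and by six hours new capsid protein should be spreading through the cytoplasm. In a nonpermissive cell it stays in vesicles or is degraded.

Would the antiserum see that stranded inoculum? It could, and ten infectious units may mean hundreds or thousands of particles per cell. If those scored as positive, equal uptake would make the lines look alike. But they should give faint dots or a perinuclear cluster, whereas replication supplies orders of magnitude more antigen. At 10×, input would have to rival that bright, filled cytoplasm to erase the difference, which seems unlikely. Mocks contain no inoculum, so a well fixed an hour after warming would be a handy threshold check.

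I also wonder whether the cell is still at the right stage when fixed. Six hours is about one replication cycle, long enough for antigen to accumulate but generally too early for much detachment or for secondary infections to light up. The high dose doesn't force both lines to 100% either, because the assumed difference lies after entry.

I therefore expect A549 to show about three times the percentage of green-filled cells, for example 30% against 10%, although the absolute values can't be predicted. On that basis I'd choose A549 for routine detection.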